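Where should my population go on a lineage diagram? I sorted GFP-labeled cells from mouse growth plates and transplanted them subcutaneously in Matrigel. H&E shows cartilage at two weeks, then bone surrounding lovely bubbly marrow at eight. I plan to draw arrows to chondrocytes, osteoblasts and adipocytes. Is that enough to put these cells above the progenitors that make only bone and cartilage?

Hold off on the adipocyte arrow. Those bubbles could be leftover Matrigel, even after eight weeks. Stain for perilipin (paraffin is fine) and with Oil Red O (frozen sections only), alongside identically prepared fat. Draw the arrow only if you find perilipin rims, supporting lipid and donor GFP. If both stains are negative and the controls work, you probably have residual gel, though your cells might make fat elsewhere. Also check for blood precursors, megakaryocytes and sinusoids, since your "marrow" could be inflammatory infiltrate.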